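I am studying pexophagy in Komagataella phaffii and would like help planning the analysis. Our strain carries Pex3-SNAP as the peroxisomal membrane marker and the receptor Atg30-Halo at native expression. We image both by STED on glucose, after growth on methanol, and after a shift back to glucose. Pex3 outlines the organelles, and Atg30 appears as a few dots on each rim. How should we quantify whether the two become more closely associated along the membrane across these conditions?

A few dots per rim is the detail that matters. They show where Atg30 is, but make a poor intensity profile. Only some tags bind dye, and STED samples few molecules and photons per spot, so the peaks largely reflect chance detection.

Observed r ≈ true r × √(q1 × q2), where each q is the real fraction of that channel's variance. Fractions of 0.8 and 0.2 would turn 0.6 into 0.24. Changing receptor abundance could thus pass for changing association.

1. Rebuild the strain, which is the most important change. Put Halo on Pex3, since it generally labels more densely than SNAP, and image it by STED with silicon rhodamine.
2. Fuse Atg30 to GFP and record it confocally, before or interleaved with STED. Check registration.
3. Pilot the condition with the least receptor. The preference for GFP rests on observed signal quality rather than a measured bias, so check that its profiles are usable. Keep your Atg30-Halo strain to confirm location. Correlate two STED channels only if both are adequately labelled and reproducible, remembering that repeat frames reveal photon noise but not incomplete labelling.
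4. Trace each peroxisome in the STED channel, sample both intensities along the contour, and calculate Pearson's r. Report its distribution alongside Atg30 intensity, and compare it with values obtained by circularly shifting one profile.
5. Compare mean Atg30 intensity on exposed membrane with that at peroxisome contacts. A single coefficient hides redistribution, and unresolved adjacent membranes can inflate it.
6. Match growth time and organelle size between samples you compare, since single peroxisomes give way to clusters on methanol.

You will be measuring co-distribution at confocal resolution, roughly 250 nm. Near-zero values from dim peroxisomes, or from those smaller than that, will not show that the proteins are independent.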